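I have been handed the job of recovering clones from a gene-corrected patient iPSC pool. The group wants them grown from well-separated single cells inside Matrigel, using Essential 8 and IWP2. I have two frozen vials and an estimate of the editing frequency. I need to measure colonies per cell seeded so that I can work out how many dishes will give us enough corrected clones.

First I must add 1% (w/v) serum albumin alongside 10 µM Y-27632 for the first 24 hours, with 2 µM IWP2 throughout. My habit would be to trust the ROCK inhibitor, but lone cells in gel keep dying with only that protection, and I would lose corrected clones. Essential 8 supplies no albumin. The combination should do about as well as 10% CloneR. Since the benefit has been inconsistent between laboratories, I'll use spare parental cells to check each additive, the combination and CloneR in triplicate before thawing either vial.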